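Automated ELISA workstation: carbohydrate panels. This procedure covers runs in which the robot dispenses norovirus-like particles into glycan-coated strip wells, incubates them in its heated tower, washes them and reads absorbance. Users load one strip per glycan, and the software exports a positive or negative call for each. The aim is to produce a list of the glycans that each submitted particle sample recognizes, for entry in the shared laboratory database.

The software's negative call describes one conjugate at one temperature and does not establish non-recognition. Particles of one canine norovirus strain can bind Lewis b on human serum albumin (HSA) yet read negative on polyacrylamide (PAA). For other samples, assume neither that the carriers are interchangeable nor that HSA is better.

1. Prepare two strips per glycan, one HSA and one PAA, wherever both conjugates are available. This matters most, because a second conjugate helps whether the first hides the glycan or is simply a poor reagent.

2. Coat high-binding strips with 1 μg per well in 100 mM carbonate, pH 9.6, overnight at 37°C. Keep them humidified to prevent drying.

3. Program blocking with 5% milk in PBS/0.05% Tween 20, followed by particles at 10 μg/ml, primary antibody and peroxidase-linked secondary, all in blocker. Set each stage to 1 hour at 37°C, with three PBS/Tween washes between stages to remove unbound material.

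4. Develop with TMB, stop with 1 N phosphoric acid and read at 450 nm.

5. When paired strips disagree, inspect unrelated glycans on the positive carrier. If they are blank, binding to the carrier alone is excluded and the hit counts.

6. Repeat negatives on fresh strips, moving them from the robot to 4°C for the incubations. In a few experiments, the canine particles bind H types 2 and 3 weakly at 4°C despite blanks at 37°C. Keep both results, since each may be correct for its temperature.

7. Include phenotyped saliva coated at 1:1,000 to check the pattern on naturally presented glycans. Saliva is a mixture, so use it for corroboration and not to assign an exact ligand.

8. Edit the export before uploading it. Attach the conjugate and temperature to every hit, and replace each remaining "negative" with "no binding detected", followed by the conjugates and temperatures tested.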